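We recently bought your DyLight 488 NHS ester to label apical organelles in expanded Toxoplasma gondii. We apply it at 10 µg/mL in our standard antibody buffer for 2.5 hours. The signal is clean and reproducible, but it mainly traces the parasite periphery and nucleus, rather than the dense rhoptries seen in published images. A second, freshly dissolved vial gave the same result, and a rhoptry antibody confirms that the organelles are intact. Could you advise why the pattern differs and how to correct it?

The likeliest cause is your antibody buffer, if it contains BSA. In expanded Plasmodium blood stages, this dye outlines the parasite and nuclear envelope when diluted in 3% BSA, but highlights dense organelles such as rhoptries in plain PBS. The mechanism is unknown, and the comparison below will show whether Toxoplasma does the same. Also avoid serum, Tris and glycine, which consume NHS ester. A fresh vial would behave identically.

1. Wash a gel piece thoroughly in plain PBS. Earlier blocking should not matter if the dye solution is BSA-free.
2. Dilute the dye from anhydrous DMSO stock to 10 µg/mL in PBS immediately before use, and stain for 2.5 hours, alongside a piece in your usual buffer.
3. Wash three times in PBS with 0.1% Tween 20, then block and apply antibodies.

If rhoptries appear only with PBS, the buffer was responsible, and you can still use it on separate pieces for outlines. If labelling is weak, try 100 mM sodium bicarbonate, pH 8.3. If it is bright but the pattern persists, try the dye used in those publications, since different fluorophores favour different structures.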